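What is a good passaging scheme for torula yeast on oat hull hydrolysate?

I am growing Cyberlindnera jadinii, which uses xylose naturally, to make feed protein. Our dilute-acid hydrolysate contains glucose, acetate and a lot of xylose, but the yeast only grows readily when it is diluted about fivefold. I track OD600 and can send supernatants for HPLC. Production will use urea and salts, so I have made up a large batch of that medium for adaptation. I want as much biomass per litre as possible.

Before committing to that medium, grow a culture to its plateau and measure the xylose left. Engineered baker's yeast in acidic liquor uses hexoses, then acetate, then xylose. Evolving it only on cheap supplements can yield tolerant cells that stop before xylose, probably because stalled cultures never select for using it. For you, that would waste much of the feedstock.

The evidence is limited and may not carry over to torula, so check its uptake order with a time course. If it finishes the xylose, including as the hydrolysate gets stronger, your medium may suffice. Otherwise, try this.

1. Run most lines, perhaps four out of six, with 10 g/L yeast extract. This is the main change. Cultures that grow dense reach the xylose phase, and some retain that ability on cheap nutrients.
2. Run the others with 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements.
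3. Use your fivefold dilution first. Supply an extra 20 g/L xylose under 30% hydrolysate and 10 g/L between 30% and 50%. In these laboratory flasks, include 50 mM potassium hydrogen phthalate, as removing acetate pushes pH upward.
4. Dilute to OD600 0.1 or below at every restart, so that cell numbers cannot substitute for adaptation.
5. Subculture as the OD levels out, checking for xylose exhaustion. Split persistently low lines with leftover xylose into extract.
6. Once lag and final OD have stopped getting better, increase the hydrolysate, eventually to around 90%.
7. Compare colonies from each line in concentrated hydrolysate with your actual production nutrients. This exposes any that rely on extract or on vitamins you won't supply. Judge xylose removal and final biomass first and lag second.

Don't replace that last test with pure xylose medium, because cells can grow well there and still leave xylose in hydrolysate.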